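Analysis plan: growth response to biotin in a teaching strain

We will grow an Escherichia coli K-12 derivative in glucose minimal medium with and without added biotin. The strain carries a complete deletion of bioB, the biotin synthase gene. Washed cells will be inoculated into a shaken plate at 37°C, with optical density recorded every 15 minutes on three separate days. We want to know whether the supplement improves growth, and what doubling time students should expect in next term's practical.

Incubation temperature needs special thought when a bacterium can make the vitamin being tested. Its own supply may suffice at the optimum, hiding a benefit that appears in cooler cultures. Reports of that effect differ between laboratories, so anyone using such a strain should check it at several temperatures.

Our strain lacks bioB and cannot make biotin. It needs an outside supply at its optimum too, so we will run the comparison at 37°C as planned.

We will treat the base medium with streptavidin to remove traces of biotin, dilute the washed inoculum heavily, and compare no addition with 4 nM biotin. For each growing culture, we will regress ln(blank-corrected OD) on time over the exponential phase and calculate doubling time as ln2/slope. We will report the mean and spread across days, together with the medium and temperature.

Flat curves will be recorded as no growth and given no doubling time. Sustained growth without supplement will prompt a check for background biotin, carryover or a contaminating organism.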